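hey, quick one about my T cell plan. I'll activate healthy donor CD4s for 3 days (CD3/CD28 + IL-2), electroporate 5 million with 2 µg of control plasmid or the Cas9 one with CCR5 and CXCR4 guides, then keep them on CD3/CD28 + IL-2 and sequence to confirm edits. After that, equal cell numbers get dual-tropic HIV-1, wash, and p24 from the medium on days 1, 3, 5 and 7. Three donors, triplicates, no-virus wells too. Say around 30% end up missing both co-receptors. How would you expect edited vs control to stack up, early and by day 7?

Let's follow one of our T cells. It spends three days being activated, takes an electric pulse and a load of plasmid, and then has two genes cut. Could that leave it dying, so that low p24 only looks like protection? Some cells will die, but much of that injury comes from the pulse and the DNA, which our controls also get. Cutting adds stress mainly over the first few days, and we recover, sequence and equalise cell numbers before infection. As long as we count live cells, we would need a sizeable, lasting growth defect to fake the result. That is unlikely, and our no-virus wells would show it.

Next, our cell sits in CD3/CD28 and IL-2. Its existing receptors need a few days to turn over, which the wait for sequencing should cover. Continued stimulation can also lower CCR5 and induce chemokines that block it. That could spoil a challenge with a CCR5-only virus, but ours can use CXCR4, and both arms get the same stimulation. We may therefore be measuring mostly the benefit of losing CXCR4, without showing what the CCR5 edit adds.

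Now the virus arrives. If our cell is among the 30% missing both receptors, entry is essentially blocked. If it retains a usable one, it is activated, permissive and able to pass infection to its neighbours. So we have fewer targets at every round, but still plenty.

We should expect little difference on day 1, when p24 is low and partly leftover inoculum. From about days 3 to 5, the edited cultures should fall behind control, and by day 7 they should be clearly lower while still producing virus. Roughly 30% less is a starting estimate for one round, and repeated spread or protection of CXCR4-only knockouts can enlarge that. If the controls run out of targets early, the gap may peak around day 5.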